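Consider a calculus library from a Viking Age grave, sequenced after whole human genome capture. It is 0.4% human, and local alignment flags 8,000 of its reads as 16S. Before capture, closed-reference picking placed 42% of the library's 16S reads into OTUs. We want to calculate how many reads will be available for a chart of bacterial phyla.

The quick answer, 3,360, is probably about twofold too high. Each usable read passes two filters. Alignment admits N reads, and stricter OTU picking retains a fraction p in shotgun data. Capture multiplies that fraction by r, roughly 0.5, even when the first filter's pass rate holds, human DNA remains scarce, and human fragments lengthen.

The yield is therefore N × p × r = 8,000 × 0.42 × 0.5 = 1,680. Phylum proportions tend to survive this loss. Since r is poorly established, verify it by dividing captured by uncaptured assignment rates under identical processing.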